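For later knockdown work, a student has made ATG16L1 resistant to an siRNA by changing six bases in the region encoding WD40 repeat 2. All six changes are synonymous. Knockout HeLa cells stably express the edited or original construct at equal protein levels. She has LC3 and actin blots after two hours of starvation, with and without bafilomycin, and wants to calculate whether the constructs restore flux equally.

An LC3-II band reflects starting material plus production minus degradation. Normalized to actin, it equals S + P − D. Bafilomycin blocks degradation, leaving S + P, so subtraction gives the flux, D.

Deletions complicate interpretation. Losing one repeat can eliminate production and FIP200 binding despite an untouched binding site. Losing the domain is milder, but can cause delays and basal defects that one endpoint misses. Evidence there is mixed, so check any deletion with a time course.

Synonymous edits leave the protein identical. She should simply subtract and compare the lines at two hours.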